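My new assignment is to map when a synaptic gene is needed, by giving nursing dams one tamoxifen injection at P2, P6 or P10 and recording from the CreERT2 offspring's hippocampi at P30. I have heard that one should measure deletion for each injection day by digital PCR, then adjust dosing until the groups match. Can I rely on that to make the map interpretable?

Without the check, I could mistake failing induction for the end of a critical period. Measured kidney Pkd1 deletion goes from about a quarter to about 1% over this span. Hippocampus may or may not follow suit.

The measurement will reveal a mismatch, provided I go beyond the copy ratio. In flox/+ animals, percent deletion is 200 × (1 − R/R0), using inside/outside ratios for sample and wild type. But excised circles can remain for months and count as undeleted, so matching ratios could conceal unequal deletion. I need a calibrated junction assay at all three ages. At P10 I'll design for 1% or less, collecting at least 100 positives and judging detection against undeleted controls.

I'm less confident that extra tamoxifen would close a gap. Even at P1, kidney deletion gains little between 100 and 250 mg/kg, so any adjustment needs remeasuring.

I'll begin with about three pups per day from different litters, plus uninduced controls, taking hippocampus at P30. Only days with adequate, comparable deletion will go on the map.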